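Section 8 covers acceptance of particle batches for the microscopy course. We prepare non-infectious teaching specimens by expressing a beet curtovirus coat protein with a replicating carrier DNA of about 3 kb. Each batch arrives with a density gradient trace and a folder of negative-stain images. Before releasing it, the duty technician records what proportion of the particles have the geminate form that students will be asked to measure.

Pairs in these images arise when genome-length DNA is packaged either in a fused geminate capsid or in a "double" of two distinct shells.

1. Inspect junctions even when banding is normal, because both forms have similar densities.
2. Count a pair as geminate (G) only if a straight line crosses its full width, because this marks fusion.
3. Record two rounded outlines as a double (D), because even protein that cannot fuse shells can make these abundantly.
4. Count singles (I), list unclear particles separately and report G/(G + D + I), because pooling pairs overstates batch quality.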